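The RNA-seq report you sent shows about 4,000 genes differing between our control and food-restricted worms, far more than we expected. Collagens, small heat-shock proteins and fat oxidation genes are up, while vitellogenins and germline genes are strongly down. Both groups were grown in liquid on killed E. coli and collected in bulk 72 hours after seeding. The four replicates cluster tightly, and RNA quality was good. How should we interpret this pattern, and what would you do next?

My best bet is that the restricted worms were developmentally younger at collection, possibly arrested as dauers. If the food was heat-killed and restricted from L1, even halving it can cause arrest, probably because heating destroys nutrients that larvae need. Vitellogenins and germline genes rise steeply as worms mature, and collagens cycle with the moults, so comparing larvae with adults would produce much of this pattern. Small heat-shock and fat oxidation genes fit either dauer or a real response to food shortage. Tight replicates show that the difference is reproducible, but I wouldn't yet call it a dietary restriction signature.

The quickest check uses the data you have. Estimate each sample's developmental age with RAPToR, and compare the fold changes with published development and dauer datasets. An age gap, with changes that track normal maturation, supports delay. Also look for embryonic transcripts in the controls, since eggs inside gravid adults add to the difference. You can estimate the developmental contribution from a reference time course, but simply adding age as a covariate won't rescue the comparison if age and diet are completely confounded.

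Next, repeat both cultures at small scale, on the same food batch if possible, and stage about 50 worms from each at 48, 60, 72 and 96 hours, looking at the vulva, gonad and eggs. Treat a sample with 1% SDS for 30 minutes, which dauers survive. A uniform delay can be handled by collecting at matched stages. Dauers or widely mixed stages call for more food, less crowding or later restriction. If both groups really are matched adults, reduced reproductive investment under restriction becomes the better explanation.

For the definitive experiment, I'd grow everything on full food to young adulthood, wash, split into the two diets and collect about 48 hours later, with four independent cultures each. Remove eggs and larvae by settling or filtering both groups identically, and photograph an aliquot before freezing so you can verify staging before paying for sequencing. Genes that change in both experiments will be your strongest candidates.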